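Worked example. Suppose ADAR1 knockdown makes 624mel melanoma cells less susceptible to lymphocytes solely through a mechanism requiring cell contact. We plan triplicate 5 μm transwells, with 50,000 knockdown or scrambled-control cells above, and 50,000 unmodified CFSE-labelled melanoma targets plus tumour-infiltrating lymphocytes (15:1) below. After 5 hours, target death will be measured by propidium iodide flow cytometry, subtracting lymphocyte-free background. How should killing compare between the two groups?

The final number begins with the unmodified, CFSE-labelled targets in the lower well. Each meets lymphocytes, survives or loses membrane integrity, and is then harvested and scored for propidium iodide. Both groups contain the same targets and roughly 750,000 lymphocytes, so any difference has to come from the insert. Secreted material can cross, but the stated mechanism gives it no role.

The first question is whether the membrane really prevents contact, since lymphocytes can squeeze through 5 μm pores. Here, however, they settle on the well floor, typically about a millimetre below the membrane, and cannot swim up to it. Melanoma cells could travel downwards, but they are much larger than the pores and would have to attach, crawl through and drop off within five hours. Changing the result would probably take thousands of arrivals competing with the 50,000 targets, whereas few are likely. Those few would also be unlabelled and fall outside the CFSE gate.

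The second question is which targets never reach the count. Live cells may remain stuck to the plastic, dead cells may be discarded with the medium or fragment and lose CFSE, and early apoptotic cells still exclude propidium iodide. These losses can shift the absolute percentage appreciably, and subtracting lymphocyte-free background corrects only for spontaneous death. To create a difference between groups, though, the losses would have to depend on the cells above, and there is no reason to expect that. Pooling floating and detached cells and gating generously on CFSE will keep them small.

Background-subtracted killing should therefore be essentially the same beneath knockdown and scrambled-control cells. Provided killing is clearly above background and below saturation, that equality is the expected result of a contact-dependent mechanism. The protection would appear when the knockdown cells themselves are mixed directly with the lymphocytes.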